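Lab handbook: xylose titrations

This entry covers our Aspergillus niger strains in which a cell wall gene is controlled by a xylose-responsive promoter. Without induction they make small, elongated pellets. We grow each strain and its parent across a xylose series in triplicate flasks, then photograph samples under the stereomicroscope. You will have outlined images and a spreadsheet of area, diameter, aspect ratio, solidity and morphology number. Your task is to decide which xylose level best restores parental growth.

Each outline records how hyphae grew at the pellet surface. Evenly stunted hyphae leave it smooth, whereas partial recovery can leave it tufted. Solidity then decreases along with aspect ratio, and morphology number, approximately (solidity/aspect ratio)^1.5, may conceal the improvement.

1. Graph every measurement against xylose, alongside the parent, because opposing trends disappear in a combined score.
2. Express pellet area as a percentage of all fungal area, because pellet shape says nothing about dispersed growth. Exclude mats, which can pass for pellets.
3. View the edges wherever solidity departs from the parent while other measurements approach it. Healthy outgrowth, injury and bad thresholding all lower solidity, and evidence for the tuft explanation is still slight.
4. Order the levels by their distance from the matched parent in diameter, aspect ratio and pelleted percentage. Add solidity only if the pictures justify it, since it can penalise recovery.
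5. Base intervals on flasks, because pellets sharing a flask are not independent. Record ties and lingering defects.
6. Compare the order with young hyphae on agar, whose length and length per branch provide an independent check.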